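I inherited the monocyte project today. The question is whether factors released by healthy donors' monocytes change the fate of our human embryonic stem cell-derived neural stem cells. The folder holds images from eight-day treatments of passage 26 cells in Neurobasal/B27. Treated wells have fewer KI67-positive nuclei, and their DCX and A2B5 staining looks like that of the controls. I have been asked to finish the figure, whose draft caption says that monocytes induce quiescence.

Before I keep that caption, I need to know whether these cultures could have shown differentiation. Neurobasal/B27 can hold both markers flat while KI67 still falls. By passage 26, I could also have lost the glial response and about a third of the neuronal one. Good spheres and NESTIN, SOX1 or SOX2 staining would not rule that out. My priority is therefore a repeat with younger cells in another base.

1. I will thaw cells below passage 10 and run KnockOut DMEM/F-12 plus 2% B27 beside Neurobasal/B27. Each gets a known differentiation inducer, and I will compare replicate scatter. I will avoid substituting N2, which tends to be noisy.

2. I will condition serum-free StemPro neural medium with one million monocytes per millilitre for 48 hours, check viability, and split each batch between the bases. Monocytes survive less well in Neurobasal/B27, and RPMI with 10% serum suppresses differentiation by itself.

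3. I will treat for eight days at 5%, 12.5% and 25%, pairing every dose with identically incubated cell-free medium, and then count KI67, DCX and A2B5.

4. For each marker, I will fit percent positive ~ conditioning × basal medium × dose + (1 | experiment), with donor effects. If I include the old cells, I will add conditioning × passage. The interactions matter because two bases can have similar averages yet respond differently.

For now, the caption will name the medium and passage and say that masking is possible. I will believe the null if it holds in young cells across bases where the inducer works.

The evidence for these settings is exploratory, comes from one line and offers no mechanism, so my comparison must establish whether they suit ours. Even if the markers rise, I cannot claim terminal differentiation or an effect in vivo.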